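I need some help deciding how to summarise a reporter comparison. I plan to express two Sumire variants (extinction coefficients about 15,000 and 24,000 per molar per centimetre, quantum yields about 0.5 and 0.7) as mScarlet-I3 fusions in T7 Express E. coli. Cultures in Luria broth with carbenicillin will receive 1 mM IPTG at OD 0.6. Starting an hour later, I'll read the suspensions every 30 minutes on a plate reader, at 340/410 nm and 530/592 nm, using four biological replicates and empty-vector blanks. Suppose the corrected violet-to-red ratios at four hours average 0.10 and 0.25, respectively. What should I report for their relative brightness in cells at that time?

Report that the second variant is about 2.5 times as bright as the first in E. coli at four hours, normalised to mScarlet-I3. Give the ratios of 0.10 and 0.25, with a confidence interval for the fold difference from your four biological replicates.

Each fusion contains one red protein per Sumire, so dividing by red fluorescence accounts for differences in expression and cell density. Luria broth and cells both fluoresce under 340 nm excitation, but your empty-vector blanks subtract that background. The broth also absorbs some of the excitation light, but it should dim both variants by about the same fraction, which cancels in the comparison.

The result also fits their molecular properties. Extinction coefficient multiplied by quantum yield gives about 7,500 and 16,800, predicting a roughly 2.2-fold difference, which is close to yours given such approximate inputs. Any difference in folding or maturation by four hours is properly part of brightness in cells, so 2.5-fold is the figure to use.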